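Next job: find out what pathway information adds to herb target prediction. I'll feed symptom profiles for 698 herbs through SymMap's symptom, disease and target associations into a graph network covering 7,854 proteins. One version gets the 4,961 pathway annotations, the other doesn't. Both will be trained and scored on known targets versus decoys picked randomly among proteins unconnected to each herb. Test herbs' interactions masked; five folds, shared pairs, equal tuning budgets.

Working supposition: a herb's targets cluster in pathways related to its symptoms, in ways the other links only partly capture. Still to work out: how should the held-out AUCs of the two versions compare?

If targets cluster in symptom-related pathways, and the other links capture that only partly, I have given one model useful information that the other lacks. Shared pathway membership lets evidence reach a target with a weak direct symptom or disease connection. That should transfer to held-out herbs, since their symptom profiles remain available after their interactions are masked.

My main hesitation is that random decoys may be easy. Known targets tend to be well-studied proteins, so both models could earn some of their AUC just by recognising popular targets. But both face the same pairs, and easy decoys would erase the comparison only if the baseline were already near the ceiling. With indirect, noisy symptom associations, and random draws that also include well-connected proteins, I expect room for improvement.

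I also wonder whether pathway counts could simply signal how well studied a protein is. That could contribute to the gain, but the baseline already has similar information from disease links and training labels, so I doubt it would dominate the supposed biological signal. Shuffling pathway memberships while preserving their counts would separate the two if I wanted to attribute the gain precisely.

I expect the pathway version to have the higher held-out AUC, probably in most or all folds. A few hundredths is a rough guess, since the size depends on how much the other links already capture. I would report the paired difference as the value of pathway annotations for distinguishing known targets from random decoys.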